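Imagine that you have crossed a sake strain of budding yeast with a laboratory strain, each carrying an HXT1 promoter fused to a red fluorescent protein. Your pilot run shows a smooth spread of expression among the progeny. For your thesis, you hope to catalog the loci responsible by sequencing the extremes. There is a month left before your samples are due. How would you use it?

Put that month into meioses first. Isolate spores, mate them at random, and sporulate again, then repeat, keeping the population large and unselected. Sort your tails afterward.

Why wait? An allele that boosts expression may sit beside one that dampens it. Inherited together, they are almost invisible, even if you keep sorting. Crossovers uncover both, so you gain loci along with precision. If the deadline tightens, sacrifice repeat sorts, which chiefly reinforce existing signals.

This has not worked equally well in every lab. Map some first-generation progeny alongside, and see whether you actually gained loci.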